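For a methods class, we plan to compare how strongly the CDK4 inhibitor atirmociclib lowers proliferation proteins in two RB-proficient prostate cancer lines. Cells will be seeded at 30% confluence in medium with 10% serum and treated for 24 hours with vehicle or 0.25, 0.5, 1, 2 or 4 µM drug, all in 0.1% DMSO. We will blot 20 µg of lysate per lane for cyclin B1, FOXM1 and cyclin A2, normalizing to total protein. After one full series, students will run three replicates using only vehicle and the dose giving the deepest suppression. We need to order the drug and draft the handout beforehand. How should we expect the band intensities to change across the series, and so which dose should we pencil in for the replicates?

The natural expectation is that all three bands fade as the dose rises, making 4 µM the choice. Inhibiting CDK4 keeps RB active, which represses E2F-driven expression and lowers cyclin A2, FOXM1 and, downstream, cyclin B1. Whether the top dose is really best depends on what else limits those bands.

Several possible problems are covered by your design. Both lines have RB, DMSO is constant, and sparse cells in 10% serum should keep the vehicle bands strong. Total protein normalization also avoids relying on a housekeeping protein that might change.

Saturation is more relevant. Atirmociclib acts on CDK4 in sensitive cells at submicromolar concentrations, so your series may begin well down the response curve. Once entry into S phase is blocked, the remaining signal depends on cells finishing their current cycle and degrading these proteins, which extra drug cannot hasten. At 24 hours, a slowly dividing line may therefore look less responsive even if it is equally inhibited.

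CDK6 or CDK2 could also sustain some cycling. That would usually raise the plateau or shift the response towards higher doses, without itself reversing it.

Could the bands actually come back? These proteins are abundant in S and G2, so their loss requires cells to get through mitosis and collect in G1. If several micromolar drug engages other kinases and slows that passage, cells would retain the proteins despite proliferating less. Your design does not exclude this, although it is an inferred risk and not an established effect in your lines. Thus the top doses probably offer little extra suppression and carry more chance of a misleading blot.

I would pencil in 1 µM. In the handout, predict a clear fall by 0.25–0.5 µM and a levelling off around 1–2 µM, with a partial rebound possible at the top. I am confident of the initial fall, but only moderately sure where the minimum lies.

Leave the dose editable until the first series is quantified, choosing the lowest one indistinguishable from the deepest suppression in both lines, and order enough drug to run the replicates at 4 µM should that clearly win.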